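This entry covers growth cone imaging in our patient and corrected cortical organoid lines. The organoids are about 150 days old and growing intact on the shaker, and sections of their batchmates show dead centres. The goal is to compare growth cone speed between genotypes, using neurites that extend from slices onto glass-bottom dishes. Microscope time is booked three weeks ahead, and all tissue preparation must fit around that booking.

A rushed schedule would section now to limit necrosis, and could leave nothing to film. Slices that float for even a few days can fail to attach to coated glass.

1. Leave the organoids whole until five days before imaging. Their dead centres tend to fall out after cutting, leaving rings that sprout.
2. Start any viral labelling 48 hours before sectioning, so that slices never wait for it.
3. Prepare the dishes first, so that plating is prompt. Apply 0.1 mg/mL poly-D-lysine overnight, rinse and dry. On cutting day, apply Matrigel for one hour at 37°C and rinse with saline.
4. Embed in 3% low-melt agarose for support, and cut at 200–250 µm in ice-cold buffered saline.
5. **Plate that same day, after only 1–3 hours in the incubator.** This matters most, because fresh slices attach more dependably.
6. Feed gently after two days, checking attachment. Stain after imaging, because astrocytic processes can resemble neurites.

The timing rests on limited qualitative evidence. Before adopting any delay, test it against same-day slices from the same batch.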